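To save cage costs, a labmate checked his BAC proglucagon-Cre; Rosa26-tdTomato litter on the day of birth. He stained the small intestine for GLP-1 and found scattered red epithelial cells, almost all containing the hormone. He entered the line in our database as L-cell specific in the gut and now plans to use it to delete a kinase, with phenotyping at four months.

The entry is premature, because newborn gut predates this driver's other intestinal population. Labelled, hormone-negative mesenchymal cells appear in villus cores during the first weeks and are present in adults.

He should repeat the check at four months, staining for GLP-1, vimentin and α-smooth muscle actin, and give the lamina propria a full count of its own. That means searching many villi, including proximal duodenum, for clustered spindles and strands. Position, shape and hormone staining in confocal stacks should settle identity, since some L cells contain vimentin.

Per mouse and region, he should divide red GLP-1 cells by all GLP-1 cells for coverage, and by all red cells, including stromal ones, for specificity. He should also record the proportion of villi with red cores.

Any stromal label warrants testing kinase expression and recombination in separated epithelium and stroma, then retracing in knockouts. If both express the kinase, an epithelium-restricted driver must confirm the phenotype. Stromal deletion can apparently cause disease, although that evidence extends only to a tumour suppressor.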